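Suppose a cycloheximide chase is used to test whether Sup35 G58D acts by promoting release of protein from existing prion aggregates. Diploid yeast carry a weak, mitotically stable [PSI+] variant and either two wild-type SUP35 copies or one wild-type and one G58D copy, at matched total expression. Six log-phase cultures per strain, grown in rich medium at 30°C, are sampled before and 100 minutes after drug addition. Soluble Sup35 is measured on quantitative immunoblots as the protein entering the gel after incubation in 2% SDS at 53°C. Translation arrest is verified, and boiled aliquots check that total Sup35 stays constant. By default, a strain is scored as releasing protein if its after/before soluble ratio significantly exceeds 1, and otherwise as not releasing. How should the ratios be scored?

The soluble pool gains Sup35 through synthesis and release from aggregates, and loses it through incorporation into aggregates and degradation. Verified translation arrest removes synthesis, while constant total Sup35 excludes appreciable degradation. Incubation in SDS at 53°C leaves prion polymers largely intact, so the assay should separate the two pools adequately.

The change during the chase is therefore release minus incorporation. The default rule assumes that a strain without release would stay at a ratio of 1, but cycloheximide does not directly stop existing aggregates from capturing soluble protein. A weak variant has a substantial soluble pool available for capture. In growing cells, that pool is replenished by synthesis and turns over on roughly the timescale of a generation or faster, so 100 minutes without synthesis should deplete it appreciably. The expected ratio without release is thus below 1.

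For illustration, wild type might fall from 100 units to 50, while a G58D strain captures the same 50 but releases 40. The ratios would be 0.5 and 0.9, and the default would score both as not releasing despite substantial release in one. The wild-type chase, run at matched expression, supplies the relevant baseline.

A higher ratio than wild type is not unique to release, however. Slower incorporation could also give 0.9, and a larger starting soluble pool could blunt the fractional decline. Only a rise above 1 cannot be explained by reduced capture alone.

The ratios should therefore be scored by comparing G58D directly with wild type, using log ratios from the six cultures per strain. A significantly higher G58D ratio indicates a shift towards soluble protein, consistent with either greater release or reduced incorporation. If it also significantly exceeds 1, it demonstrates net release. A ratio at or below 1 should never by itself be scored as absence of release.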